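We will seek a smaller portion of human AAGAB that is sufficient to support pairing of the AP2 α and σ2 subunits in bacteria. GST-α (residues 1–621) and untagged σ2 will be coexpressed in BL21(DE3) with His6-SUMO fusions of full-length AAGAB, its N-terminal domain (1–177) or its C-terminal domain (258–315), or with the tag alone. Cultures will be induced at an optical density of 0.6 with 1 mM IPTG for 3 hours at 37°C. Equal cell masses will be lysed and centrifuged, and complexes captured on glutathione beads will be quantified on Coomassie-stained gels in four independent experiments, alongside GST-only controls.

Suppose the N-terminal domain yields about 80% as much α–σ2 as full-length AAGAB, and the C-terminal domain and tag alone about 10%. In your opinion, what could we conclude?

Glutathione beads capture GST-α, so untagged σ2 recovered above the GST-only background reports soluble α–σ2 complex. SUMO can improve solubility, but every construct carries it and the tag alone gives only 10%, so it cannot explain the roughly eightfold gain with the N-terminal domain. That fusion, at roughly 32 kDa, should also run well clear of the 17 kDa σ2 band.

You could conclude that AAGAB residues 1–177 are sufficient to support α–σ2 pairing in bacteria, retaining most of the full-length activity. The remainder of the protein is largely dispensable in this assay, and the C-terminal construct alone gives no detectable help. The N-terminal domain is the smaller portion you were seeking.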